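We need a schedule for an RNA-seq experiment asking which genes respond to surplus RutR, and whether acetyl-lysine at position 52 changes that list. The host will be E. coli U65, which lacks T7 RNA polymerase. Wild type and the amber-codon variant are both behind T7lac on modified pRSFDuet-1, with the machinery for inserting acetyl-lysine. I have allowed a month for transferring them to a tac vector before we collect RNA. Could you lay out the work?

Postpone the transfer. In U65, this plasmid already gives above-native, IPTG-dependent RutR, and wild type at 10 µM roughly matches the acetylated variant at 1 mM. Find your own pairing, since unequal amounts could masquerade as an acetylation effect in the sequencing. Immunoblot wild type at 0, 3, 5, 10 and 15 µM beside the variant at 1 mM and an empty vector, harvesting at OD600 0.6 and normalizing to total protein. If the bands match at a useful level, keep both plasmids and collect RNA there, with empty-vector cultures at both doses.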